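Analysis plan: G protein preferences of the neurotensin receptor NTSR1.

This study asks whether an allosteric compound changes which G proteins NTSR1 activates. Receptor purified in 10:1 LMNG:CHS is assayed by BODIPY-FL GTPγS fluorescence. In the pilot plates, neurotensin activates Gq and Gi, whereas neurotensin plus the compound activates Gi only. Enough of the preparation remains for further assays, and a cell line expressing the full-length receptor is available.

The primary analysis will use receptor in lipid. Micelles can abolish an individual response to a particular ligand combination despite CHS and otherwise normal activity, so additional detergent replicates cannot establish selectivity.

One preparation will be divided between LMNG/CHS and 12% bicelles of 2.8:1 DMPC:CHAPSO. In each, Gq and Gi will be tested with vehicle, neurotensin, compound and both, at concentrations titrated to saturation. Reactions will run well below the temperature at which half of radioligand binding survives 30 minutes.

For each G protein and environment, Dunnett's test will compare the three treatments with the matching vehicle. We will report confidence intervals, since a nonsignificant response may simply be noisy. The same four treatments will be applied to cells, with IP1 reporting Gq activity.

Gq activation by the combination in bicelles will be reported as an environment-dependent loss. Only absence in both bicelles and cells will count as support for ligand-directed selectivity. How often detergent has this effect is unknown, so neither outcome is presumed. If reconstitution fails, we will report an observation in LMNG/CHS that may reflect the missing bilayer and awaits a lipid test.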